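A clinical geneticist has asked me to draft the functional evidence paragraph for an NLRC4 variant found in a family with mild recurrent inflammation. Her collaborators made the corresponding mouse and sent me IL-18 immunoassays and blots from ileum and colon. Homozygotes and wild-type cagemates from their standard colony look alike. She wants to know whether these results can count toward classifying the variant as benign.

To count toward a benign call, this assay must be able to detect a weak gain of function. I doubt it can. A standard colony has intestinal microbiota, and the IL-18 they elicit can swamp a variant's contribution however well the cagemates are matched. My paragraph will call the result inconclusive.

I'll ask for serum IL-18 now, as it may separate the genotypes in the existing mice. The informative tissue experiment requires rederiving the line germ-free and comparing homozygotes with wild-type littermates there, beside matched groups from the standard colony. Sterile wild types should have hardly any gut IL-18, so continued production in mutants would stand out.

The collaborators should process all four groups together, confirm that drop in the controls, and test the genotype-by-housing interaction in each segment. I want to see more cleaved IL-18 on blots before accepting increased maturation.

I'll mention that masking is a likely explanation with limited support, which is why those checks matter. Even a clear germ-free difference would not by itself show that the variant causes this family's illness.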